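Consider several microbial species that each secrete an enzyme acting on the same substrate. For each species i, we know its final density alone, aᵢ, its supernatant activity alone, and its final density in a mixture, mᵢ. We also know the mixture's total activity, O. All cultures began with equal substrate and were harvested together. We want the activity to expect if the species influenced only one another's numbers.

Each species' output is known at just one density, yet it is needed at another. One point cannot distinguish proportional output from a plateau.

Enzyme accumulates during growth, and if breakdown products repress secretion, additional cells contribute progressively less. A simple empirical description is Vᵢ(n) = uᵢn/(Kᵢ + n), with plateau uᵢ and half-saturation density Kᵢ.

Per-cell scaling predicts mᵢVᵢ(aᵢ)/aᵢ = uᵢmᵢ/(Kᵢ + aᵢ). Dividing by the correct contribution, Vᵢ(mᵢ), gives (Kᵢ + mᵢ)/(Kᵢ + aᵢ). Gains therefore cause overprediction and losses cause underprediction, without any interaction in secretion. For substantial density changes, the ratio stays near one only well below Kᵢ.

Hence every curve must be measured. Grow each species alone across densities spanning aᵢ and mᵢ at fixed substrate and harvest time, and test the saturating fit against proportionality.

If rates add, as blending supernatants can verify, the expectation is P = ΣVᵢ(mᵢ). The baseline S = ΣVᵢ(aᵢ) should match the summed monoculture measurements. Then O − S = (P − S) + (O − P), which separates population change from apparent secretion change, the latter including calibration error. When all densities far exceed Kᵢ, P approaches S, making the plain sum the natural benchmark.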